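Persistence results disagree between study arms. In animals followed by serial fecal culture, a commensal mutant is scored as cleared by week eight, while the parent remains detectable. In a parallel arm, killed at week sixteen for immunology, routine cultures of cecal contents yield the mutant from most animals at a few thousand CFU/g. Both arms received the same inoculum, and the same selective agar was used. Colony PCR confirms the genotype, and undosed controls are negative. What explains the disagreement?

Most likely the mutant was never cleared. Feces measure shedding, and a strain can persist in the gut through months of negative cultures, possibly because it is localized or shed intermittently.

Sensitivity may contribute. Plating 100 µL from a 20 mg pellet in 1 mL gives one colony per 500 CFU/g, or per 5,000 after a tenfold dilution, so a few thousand CFU/g is easily missed. Cecal samples usually provide more material. The arms may also differ through cage effects, including reseeding by coprophagy.

Calculate both detection limits first. Keep fecal-negative animals to the endpoint, then culture final feces and cecal contents from the same animals, plating equal masses promptly, with enrichment for negatives. Fecal positives would implicate sensitivity, while cecal positives alone would indicate carriage without detectable shedding. Plate proximal small intestine, ileum and colon contents separately too, comparing mutant and parent in each, since the defect may be regional. For now, report week eight as below detection in feces rather than cleared.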